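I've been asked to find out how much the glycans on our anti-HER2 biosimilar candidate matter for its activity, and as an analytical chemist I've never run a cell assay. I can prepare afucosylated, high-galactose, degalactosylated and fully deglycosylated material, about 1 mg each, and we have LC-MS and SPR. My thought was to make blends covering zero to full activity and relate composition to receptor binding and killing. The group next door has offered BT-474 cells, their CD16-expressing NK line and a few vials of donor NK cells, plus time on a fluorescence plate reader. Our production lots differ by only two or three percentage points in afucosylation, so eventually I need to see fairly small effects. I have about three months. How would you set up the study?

Blending is sound, but concentrate on low afucosylation, since killing saturates well before 100%. Spike afucosylated material into a production lot to add 0, 2, 4, 8 and 16 percentage points, confirming by LC-MS and tracking high mannose too. Test the galactose extremes separately, expecting smaller effects. Check everything by SEC, because aggregates inflate binding.

Spend month one on SPR against both CD16a variants, V158 and F158, confirming unchanged HER2 binding, while your neighbors teach you calcein release. Start with 10,000 labeled BT-474 cells per well, five NK cells per target, four hours, and ten fourfold dilutions in triplicate, from 10 µg/ml for the line or 1 µg/ml for donors. Include targets alone, no-antibody wells and detergent lysis, aiming for spontaneous release below 30% of maximum.

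In month two, run the blends on at least three days using the NK line, which varies less than donors. Put a reference curve on every plate and regress relative potency, from EC50 ratios, against measured afucosylation. First test the reference against itself to learn your precision.

Keep month three for production lots and donor confirmation, though donors may miss small gains. Two points may fall within assay noise, so estimate that effect from the blend slope. If killing is too variable, a CD16 reporter assay is usually tighter, though it typically needs luminescence detection.

Use NK cells plus targets without antibody as your zero. Deglycosylated material can look inactive by SPR and with the line, yet drive killing at high doses with the more sensitive donor cells. Titrate it as a weakened antibody, and check by LC-MS for leftover glycosylated antibody, since even 0.5% could contribute.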